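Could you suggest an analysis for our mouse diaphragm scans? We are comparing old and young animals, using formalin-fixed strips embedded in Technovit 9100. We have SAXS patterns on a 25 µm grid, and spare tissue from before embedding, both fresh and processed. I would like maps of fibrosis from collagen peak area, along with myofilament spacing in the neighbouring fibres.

First check whether the fibrosis map is possible. Technovit 9100 can erase collagen's periodic peaks while sparing those of the more fragile myofilament lattice, so a fibrotic diaphragm could appear free of collagen.

Sum meridional profiles over connective tissue and look at q = 2πn/D, with D around 64–67 nm. If peaks appear, fit orders five and six. Otherwise, measure fibrosis by staining or in tissue given formalin alone. Scan your spare pieces to locate any loss and obtain reference positions.

For muscle, divide the fresh peak positions by 0.7, because spacings shrink by roughly 30% and native windows would miss them. Expect the (1,0) near 0.25 nm⁻¹ and the (1,1) near 0.43 nm⁻¹. Refine these on summed equatorial sectors, then fit two Gaussians plus background per pixel, with loose position and width bounds. Confirm a position ratio near √3 and scattering perpendicular to the fibres. Report d = 2π/q as altered by processing.

The factor rests on limited bovine evidence, so try one mouse scan before processing the rest.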